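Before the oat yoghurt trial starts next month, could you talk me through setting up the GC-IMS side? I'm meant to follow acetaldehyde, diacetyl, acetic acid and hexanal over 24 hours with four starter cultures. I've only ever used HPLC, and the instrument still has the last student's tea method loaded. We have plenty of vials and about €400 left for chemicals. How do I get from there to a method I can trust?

Build a new method around spiked oat base, because headspace response depends strongly on the matrix.

1. Check the column. Wax suits these compounds. On SE-54 or similar, diacetyl and ethyl acetate can pass for acetic acid, though some setups separate them. Save the tea method, bake out and run blanks.
2. Buy the four standards, ethyl acetate and, if affordable, a ketone mix for retention indices. I'd quantify acetic acid by HPLC, since its headspace response is weak and pH dependent, and several hundred mg/kg may not show.
3. Start with 2 g in a 20 mL vial, 15 minutes at 40 °C and a 200 µL injection. Hold carrier flow at 2 mL/min for two minutes, then ramp to 100 by 20 minutes, within your column's limits.
4. Run each standard alone to check for overlaps, as one compound can give both monomer and dimer spots. If the acid overlaps diacetyl, try a drift tube near 120 °C if yours allows it, or use wax. Prepare acetaldehyde cold and fresh.
5. Calibrate at six levels in oat base acidified with lactic acid, initially 0.5 to 20 mg/kg for acetaldehyde, 0.05 to 5 for diacetyl and 0.01 to 1 for hexanal. Expect curved responses.
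6. Aim for replicates within 10% and spike recoveries of 80 to 120% in both fresh and fermented base. Dilute if the reactant ion peak nearly disappears.

Rehearse one fermentation, sampling at 0, 2, 4, 6, 8, 12 and 24 hours. Four cultures in triplicate give 84 vials, so test freezing too, as cultures keep working on the tray.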